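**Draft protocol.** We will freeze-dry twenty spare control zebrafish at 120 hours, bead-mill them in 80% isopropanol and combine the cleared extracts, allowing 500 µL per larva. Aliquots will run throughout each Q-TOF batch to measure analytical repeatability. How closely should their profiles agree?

**Comments.** Combining animals averages away their differences, which matters when those differences are under study. In exposure groups, normal larvae can obscure abnormal siblings, so individually scored larvae are the default. One can match ten in filtered features, although mixed results between labs make that something to verify locally.

These aliquots, however, measure analytical repeatability. They ought to be identical, and pooling is the standard way to achieve that. Expect a tight cluster if the run is stable, with any scatter being technical. Proceed as drafted:

1. Mix well at one larva equivalent per 500 µL.
2. Run about five aliquots per batch, with blanks and a 50–200% series, concentrating some of the extract for the points above 100%.
3. Calculate each feature's relative standard deviation, requiring less than 60%.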